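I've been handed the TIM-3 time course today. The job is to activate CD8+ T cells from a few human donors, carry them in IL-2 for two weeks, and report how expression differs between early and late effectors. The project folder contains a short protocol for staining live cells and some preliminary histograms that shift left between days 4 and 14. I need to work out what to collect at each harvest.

Above all, I must split every harvest so that I read total TIM-3 alongside surface TIM-3. That leftward shift could conceal an overall increase if the older cells are keeping protein indoors. Both portions will get surface antibody, fixation, permeabilization and blocking, but only the total portion gets the conjugate again, titrated against negative cells. After subtracting matched backgrounds, I'll compute two late/early ratios per donor and see whether they point the same way. This pattern is only lightly documented, so I'll freeze lysates and test my totals on a western.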